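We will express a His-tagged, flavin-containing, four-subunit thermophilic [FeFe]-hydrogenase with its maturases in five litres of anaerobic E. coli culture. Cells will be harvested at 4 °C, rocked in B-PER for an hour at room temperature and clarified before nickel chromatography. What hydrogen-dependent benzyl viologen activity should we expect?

E. coli cannot build this active site unaided, but the maturases provide for that.

Less secure is the assumption that whatever comes out of the cells still works. Affinity purification selects for a tag, which a protein can keep after losing its function. Here, hydrogenase inactivated during lysis would still elute, and would pass for a poor catalyst.

Expect very little activity. B-PER extraction can leave this enzyme over 40-fold less active than sonication with dithiothreitol (DTT) and flavin mononucleotide (FMN). The cause is unknown, so change both method and buffer.

1. Saturate buffers with nitrogen and flush samples with argon, which gives sufficient protection from air.
2. Resuspend in 50 mL of nickel binding buffer with 1 mM DTT, 2 mM FMN, lysozyme and DNase I.
3. Sonicate below 10 °C at 20% amplitude, 5 seconds on and 5 off, for 40 minutes overall.
4. Clarify in sealed tubes, load promptly, and measure activity per milligram in extract and eluate.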